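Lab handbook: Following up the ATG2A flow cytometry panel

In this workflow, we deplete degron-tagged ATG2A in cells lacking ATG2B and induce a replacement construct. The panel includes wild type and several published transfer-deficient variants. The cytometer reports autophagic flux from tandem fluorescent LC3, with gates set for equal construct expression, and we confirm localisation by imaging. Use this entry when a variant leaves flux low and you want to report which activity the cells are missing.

1. Find out whether that exact variant has been shown to tether membranes under relevant conditions. Gating and imaging cannot reveal whether a correctly placed protein catches a second membrane. Some ATG2A transfer mutants have been described as poor tethers, although only in an unquantified in vitro observation, so each needs its own check.

2. Where data are lacking, measure fluorescent liposome capture by bead-bound membranes using purified variant and wild type. Run a dilution series, because excess protein can make a weak tether look normal. Run a protein-free sample too, because native vesicles may capture liposomes themselves. The interpretation depends chiefly on this step.

3. Test transfer using matching lipids, vesicle diameters and partners, since WIPI4 and membrane-anchored LC3B boost both activities. Label donors with 2% each of NBD and rhodamine lipids, and express NBD fluorescence as a fraction of its detergent-solubilised value. A low reading alone is ambiguous, because fewer tethered membranes also means less transfer.

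4. Correct bead measurements for donor binding, which adds brightness even when no lipid moves. Use R = (dequenching dye signal − bleed-through) / quencher-channel signal. Divide this by the protein-free R, and treat values above one as dequenching beyond attachment. For readouts based on washing, establish that the tether is removed and confirm by dequenching, since retained liposomes can mimic transferred lipid.

5. Record "supports a requirement for transfer" only for variants that tether normally but neither transfer nor restore flux. Where tethering is impaired or unmeasured, record "residues needed beyond targeting, with transfer and tethering unresolved". Collecting more events cannot change this category, because either defect could give the same cytometry profile. Do not read it as evidence that transfer is unnecessary.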